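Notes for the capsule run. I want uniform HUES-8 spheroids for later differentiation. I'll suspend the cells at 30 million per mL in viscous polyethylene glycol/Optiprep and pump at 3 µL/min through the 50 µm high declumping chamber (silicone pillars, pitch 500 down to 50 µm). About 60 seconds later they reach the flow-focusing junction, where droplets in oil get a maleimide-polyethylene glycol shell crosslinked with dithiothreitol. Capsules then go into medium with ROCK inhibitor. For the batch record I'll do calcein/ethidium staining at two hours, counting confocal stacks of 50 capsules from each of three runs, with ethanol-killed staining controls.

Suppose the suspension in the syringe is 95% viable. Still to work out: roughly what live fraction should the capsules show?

Your 95% carries over only if the journey kills few cells and the two counts see comparable populations, so I'd start with the pillars. At 3 µL/min, forcing everything through one 50 by 50 µm gap would give about 2 cm/s and a wall shear rate of roughly 2,400 per second. At an assumed viscosity of 10 to 30 mPa·s, that is a few tens of pascals. Spread across many parallel gaps, it falls to a few pascals, with each passage lasting a fraction of a second. Widespread membrane rupture would need much harsher treatment, though pulling clumps apart may cost a few percent.

Dissociated human embryonic stem cells are also prone to apoptosis, and yours meet ROCK inhibitor only after collection. The 60 second transit is too short to matter much, but the wait in the syringe could be longer. Even so, loss of membrane integrity generally takes hours, so most cells committed to dying will still stain live at two hours. This limits what the number predicts more than it lowers the number itself.

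The counts also differ in that the capsule figure comes from optical sections of cells that got through the chamber. Trapped clumps drop out, and touching green cells are harder to separate than red nuclei. However, with only 5% dead initially, removing every dead cell gains just five points, while missing a fifth of the live cells lowers 95% only to about 94%. Both dyes should cross a thin hydrogel shell readily, and your ethanol control checks ethidium access.

I'd expect roughly 90% live, plausibly 85 to 95%, so about the same as the input or slightly lower. Record it as two-hour membrane integrity, keep the syringe wait short, and use compaction at 24 to 48 hours to judge whether the batch will make good spheroids.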